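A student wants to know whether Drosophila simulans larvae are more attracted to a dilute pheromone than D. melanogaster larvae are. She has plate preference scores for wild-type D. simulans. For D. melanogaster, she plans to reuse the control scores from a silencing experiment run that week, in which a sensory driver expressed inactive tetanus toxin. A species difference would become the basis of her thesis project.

**1. How could her comparison mislead her?**

Inactive toxin can lower attraction to between normal and silenced levels. Underestimating D. melanogaster could create an apparent species difference.

**2. What should she measure?**

She should test D. simulans alongside background-matched D. melanogaster expressing neither toxin, then estimate their difference and its confidence interval, using plates as replicates.

**3. Could her original controls have been unaffected?**

Yes. She can check by running that genotype too and subtracting its mean from the non-expressing mean. A small gap with a narrow interval would support this, but nonsignificance alone would not.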